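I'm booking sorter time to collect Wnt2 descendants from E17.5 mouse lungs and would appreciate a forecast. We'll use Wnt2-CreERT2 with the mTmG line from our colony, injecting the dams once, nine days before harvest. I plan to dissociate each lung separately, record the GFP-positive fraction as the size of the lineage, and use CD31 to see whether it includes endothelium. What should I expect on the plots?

A cell reaches your green gate only if the reporter recombined in its ancestor during the brief pulse and now gives a detectable signal. Your count thus reflects the reporter as well as the lineage.

Expect a serious underestimate. After your E8.5 injection, mTmG typically yields under a tenth of the lung cells that R26R-EYFP would label, though the ratio varies widely. Green CD31-positive events may be scarce or go unnoticed, even though this lineage does produce capillary endothelium.

Should that gate look empty, write "not detected" and examine spare lungs by confocal microscopy, using 150 μm slices stained for endomucin. That reveals labeled distal endothelium even with mTmG.

Before ruling out any fate, cross the driver to EYFP/mTmG mice. Inject two or three pregnant dams and leave one uninjected as a leak control. Compare siblings for total label, using separate GFP and YFP filters, and for the disputed cells, using matched imaging.

For the collection itself, switch to EYFP and report your percentage as the labeled fraction of the lung.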